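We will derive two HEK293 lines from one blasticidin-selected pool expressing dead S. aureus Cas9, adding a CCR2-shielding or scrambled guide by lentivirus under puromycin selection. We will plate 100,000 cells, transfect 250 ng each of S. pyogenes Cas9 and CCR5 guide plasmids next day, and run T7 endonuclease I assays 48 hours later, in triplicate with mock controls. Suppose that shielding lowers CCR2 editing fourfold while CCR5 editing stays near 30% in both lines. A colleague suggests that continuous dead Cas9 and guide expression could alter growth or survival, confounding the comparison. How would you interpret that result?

The T7 endonuclease I assay suits mixed populations of edited cells. Comparing two populations assumes similar nuclease delivery, similar survival of edited cells and locus-specific amplification.

Continuous dead Cas9 expression could impose a burden, but both lines come from one expressing pool, carry a guide and undergo the same selection. Only an effect specific to the shielding guide would differ, and HEK293 growth is not expected to depend on CCR2. To explain the result, that effect would have to remove about three quarters of the CCR2-edited alleles within 48 hours while leaving CCR5 editing untouched. General changes in growth, survival or transfection would move both loci, so CCR5 holding near 30% argues strongly against the suggestion.

The similarity of CCR2 and CCR5 makes specific primers necessary, but co-amplification would tend to blur the difference between loci, and mock samples expose background heteroduplex cleavage. The two Cas9 species also use distinct guide scaffolds, so competition for guides is unlikely.

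The result is best read as selective protection of CCR2 by guide-directed dead Cas9, with on-target CCR5 editing preserved. The growth concern does not alter that conclusion. Because the assay is semiquantitative, fourfold is approximate, and amplicon sequencing would refine the figure.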